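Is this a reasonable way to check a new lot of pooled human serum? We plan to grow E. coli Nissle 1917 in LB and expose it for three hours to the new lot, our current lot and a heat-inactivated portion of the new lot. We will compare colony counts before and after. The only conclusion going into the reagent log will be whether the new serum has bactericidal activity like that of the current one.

Best answer: Yes, LB-grown Nissle suits this job well.

There is a trap with this strain, but it concerns safety claims. Serum kills Nissle after growth in LB, whereas the strain multiplies in serum after growth in M9 glucose. Anyone judging whether a probiotic is serum sensitive therefore needs both media. Your log entry, however, is about the serum. For that you want cells that active serum reliably kills, and LB gives you exactly those.

Here is the procedure.

1. Grow Nissle in LB for 24 hours at 37 °C with shaking. Use the same culture for all three serum conditions, so that differences between cultures cannot pass for differences between lots.
2. Thaw both lots and keep them on ice. Heat a portion of the new lot at 56 °C for 30 minutes to inactivate complement, and let it cool.
3. Wash the bacteria in PBS and adjust them to 2 × 10⁷ cells/mL.
4. Add 25 µL of suspension to 75 µL of each serum, in replicate wells. Each well then holds 5 × 10⁵ cells in 75% serum.
5. Sample at once, make serial dilutions and plate them for the starting count.
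6. Incubate for three hours at 37 °C without shaking, then dilute and plate again.
7. Count the colonies the next day and divide each final count by its starting count. Where no colonies appear, report the detection limit.

You should see heavy killing in the current lot and survival or growth in the heated portion. If the unheated new lot kills much less than the current one, repeat the check with a fresh aliquot before using it. If it kills about as well, log it as active against LB-grown Nissle and put it into service.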